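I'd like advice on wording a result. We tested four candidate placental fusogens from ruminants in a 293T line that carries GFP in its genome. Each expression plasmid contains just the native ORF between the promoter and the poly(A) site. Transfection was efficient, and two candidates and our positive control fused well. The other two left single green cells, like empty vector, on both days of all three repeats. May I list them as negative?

Yes, you may. Green but unfused cells can mislead when GFP comes from an IRES downstream of the candidate, an arrangement that can obscure weak activity. Your GFP comes from the cells' genome, and each candidate is already expressed untagged on its own message, so that concern does not apply.

Use the present data, and show both controls next to the candidates. List the two as giving "no detectable fusion under these conditions," specifying the cell line and scoring times. Should you pursue them further, examine whether the proteins accumulate and reach the plasma membrane.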